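On a quick reading I'd have taken sluggish isotope release to mean that bacteria export a metal poorly, and added more unlabeled metal to chase it out. But a heavy chase can itself slow release, possibly by inhibiting the cells or diluting their internal tracer. So part of an assay can depress the very thing being assayed.

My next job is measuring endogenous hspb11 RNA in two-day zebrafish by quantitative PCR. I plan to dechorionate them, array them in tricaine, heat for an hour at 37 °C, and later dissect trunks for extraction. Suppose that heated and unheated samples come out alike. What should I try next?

Before pushing harder, I should ask what else touches the tissue while it responds. My counterpart to the chase is the anesthetic, added for convenience but stopping the trunk muscle. If the gene depends on contraction, I'd wrongly record it as insensitive to mild heat.

The hspb11 fluorescent reporter does appear to respond to heat-provoked activity, and tricaine in that one hour abolishes its induction. That isn't established for the native transcript, so I need a direct test. Unlike the chase, the drug can be left out altogether. I'll cross heating with anesthesia in four groups of 20–30, and watch for extra twitching. If the drug is responsible, induction should appear only in the undrugged pair, which I'll immobilize just before dissection.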